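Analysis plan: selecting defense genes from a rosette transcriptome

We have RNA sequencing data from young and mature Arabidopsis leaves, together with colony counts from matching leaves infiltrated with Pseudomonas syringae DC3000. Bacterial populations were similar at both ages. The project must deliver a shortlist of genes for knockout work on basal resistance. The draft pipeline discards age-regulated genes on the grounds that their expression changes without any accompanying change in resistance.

We will suspend that filter until its premise has been tested. Wild-type DC3000 can reach equal numbers at both ages even when young leaves are more permissive to a coronatine-deficient (cor−) mutant. The probable cause is that coronatine activates jasmonate signaling and dampens salicylic acid (SA) defenses within the leaf. The filter could therefore discard the very genes we want.

**Material.** Each plant, grown for five to seven weeks in short days, will supply both ages from beyond leaf ten. Young leaves must be dividing across more than half their area, as judged with a cyclin B1 reporter. Mature leaves must be full-sized and nonsenescent. Leaves that are only expanding will be excluded.

**Inoculation and sampling.** An existing cor− strain and its wild-type parent will be syringe-infiltrated separately at OD600 0.0002 in 10 mM MgCl₂. Day-zero counts must agree. At 48 hours, we will take eight samples per age and strain, each containing four discs from separate leaves. We will conduct three independent experiments, adjusting replication to a pilot estimate of effect size.

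**Primary outcome.** For each strain, we will report D, the young minus mature difference in mean log₁₀ CFU/cm², with its confidence interval, and test the age × strain interaction. The cor− comparison is primary.

**Verification.** Because laboratories disagree about this effect, we will require it to reproduce here. We will also measure PR1 expression 24 hours after spraying water or 50 µM benzothiadiazole, an SA analogue, expecting stronger induction in mature leaves.

**Decision.** A positive cor− D with a wild-type D near zero, supported by the interaction, will indicate extra resistance in mature leaves. Age-regulated genes will then remain eligible. We will not restrict candidates to NPR1 targets, since the age difference can persist without NPR1 and the SA explanation is unproven. We will reconsider the filter only if both intervals exclude a meaningful difference.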